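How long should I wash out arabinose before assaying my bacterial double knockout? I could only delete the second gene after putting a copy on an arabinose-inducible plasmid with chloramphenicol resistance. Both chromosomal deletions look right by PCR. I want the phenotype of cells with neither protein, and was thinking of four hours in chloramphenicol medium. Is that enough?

No washout stops promoter leakage, and your finished mutant may live without that plasmid. Try curing it first. Freeze a stock, passage for several days without chloramphenicol or arabinose, and screen for sensitive colonies, confirming loss by PCR. Sequence the parent and the strain before and after curing. Test any extra mutation by restoring that gene and measuring growth, and by disrupting it alone in the parent. Assay the verified null without additives beside plasmid-free controls. Deplete only if curing fails or yields very sick or suppressor-dependent cells.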